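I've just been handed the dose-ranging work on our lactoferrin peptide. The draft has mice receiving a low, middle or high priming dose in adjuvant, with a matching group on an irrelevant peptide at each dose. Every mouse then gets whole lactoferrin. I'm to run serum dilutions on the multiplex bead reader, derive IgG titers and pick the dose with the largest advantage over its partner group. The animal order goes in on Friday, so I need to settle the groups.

I should add a group primed with adjuvant and no peptide, run concurrently through the same lactoferrin course. It gives both dose curves a shared zero.

My reason is that an irrelevant peptide can pull the later antibody response down by something like threefold. If ours does, the widest gap might simply mark the dose where the control suppresses most. Matching doses won't expose that, and neither will using beads, because the change happens in the mouse. I also can't rely on a clean homology search or a blank readout after priming, since a suppressive peptide can give both.

I'll fit an ANOVA to log10 titers from all seven groups and use Tukey intervals. At each dose I'll split the gap into test minus adjuvant and adjuvant minus control, converting each with 10^difference. A dose qualifies only if it beats both its partner and adjuvant alone, and I'll rank qualifiers by their gain over adjuvant.

The evidence for suppression is slim, so I won't assume it or correct for it. The shared zero lets me check directly.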